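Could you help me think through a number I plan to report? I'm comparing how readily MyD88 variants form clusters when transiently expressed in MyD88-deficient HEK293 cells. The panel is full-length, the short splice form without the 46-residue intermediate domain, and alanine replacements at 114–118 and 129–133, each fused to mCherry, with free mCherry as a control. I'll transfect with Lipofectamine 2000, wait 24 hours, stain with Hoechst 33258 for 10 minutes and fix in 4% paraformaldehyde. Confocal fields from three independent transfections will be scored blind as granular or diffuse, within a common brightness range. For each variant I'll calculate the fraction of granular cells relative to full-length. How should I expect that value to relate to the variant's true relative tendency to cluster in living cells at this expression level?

Your ratio depends on cells keeping their granular or diffuse appearance through fixation. Paraformaldehyde works best on structures that stay put while crosslinking proceeds. Rapidly exchanging liquid droplets can dissolve or appear during that time, and variants can be affected differently, so dividing by full-length would not necessarily cancel the error. MyD88, however, assembles through ordered death-domain and TIR-domain contacts, and its conspicuous overexpression granules should be much closer to stable polymers than to fragile droplets. Your variants retain both domains. Fixation would have to switch the classification of a substantial share of whole cells, which is less likely than altering a few marginal puncta. Ten minutes of Hoechst is unlikely to reorganise them either.

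The tag could also matter, since mCherry adds bulk and can influence assembly, and diffuse free mCherry doesn't exclude an effect within a fusion. But it is largely monomeric and, assuming the same terminus and linker throughout, sits away from your internal changes. It would have to affect the variants differently enough to rival MyD88's strong self-association, and nothing here points to that. An effect on downstream signalling would not by itself invalidate a clustering measurement.

Lastly, a fraction has a ceiling. If almost every cell in your brightness window is granular, variants with different clustering thresholds will all score near one. You can see whether that applies from your own data, and use the dimmer cells if it does.

I would expect your value to track the relative frequency of clustering in living cells reasonably well, with no large bias in a predictable direction. Report it as the relative fraction of granular cells for mCherry fusions at matched expression, alongside the absolute fractions, since it is not a ratio of binding affinities. Imaging a few fields before and after fixation would be a sensible confirmation for any variant with only faint puncta.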